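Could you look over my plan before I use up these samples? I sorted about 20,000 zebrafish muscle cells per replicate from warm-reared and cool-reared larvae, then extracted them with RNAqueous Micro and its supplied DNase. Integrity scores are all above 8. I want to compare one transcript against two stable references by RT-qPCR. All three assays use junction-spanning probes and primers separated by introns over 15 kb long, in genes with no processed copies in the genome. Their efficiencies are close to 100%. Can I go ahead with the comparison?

Yes, go ahead with the RNA you have. Leftover genomic DNA becomes a problem when an assay can amplify it along with the cDNA. RNAqueous Micro can leave such residue at low input despite its DNase. If your primers sat within single exons, I would suggest the RNeasy Plus Micro column and a sensitive DNA check against a multicopy repeat.

Your assays, however, recognise only spliced sequence. The introns are far too long to be copied during a qPCR cycle, the probes need joined exons, and there are no processed gene copies to imitate the cDNA. Another digest would therefore gain you nothing.

Reverse transcribe equal amounts of RNA, and run the three assays with your routine no-template and no-reverse-transcriptase controls. For each replicate, subtract the mean reference Cq from the target Cq to obtain ΔCq. Subtract the cool group's mean ΔCq from the warm group's mean to obtain ΔΔCq, and report 2^(−ΔΔCq) as the fold change. Do your statistics on the ΔCq values, treating independent biological samples as the replicates.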